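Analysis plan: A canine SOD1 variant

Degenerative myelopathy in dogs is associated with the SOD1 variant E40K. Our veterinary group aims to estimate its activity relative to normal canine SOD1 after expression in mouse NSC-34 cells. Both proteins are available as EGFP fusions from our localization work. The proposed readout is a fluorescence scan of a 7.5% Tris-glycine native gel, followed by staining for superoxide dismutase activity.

**Constructs.** We will build tdTomato fusions for the activity comparison, retaining EGFP for localization and denaturing blots. Human SOD1-EGFP is too poorly resolved from the mouse enzyme on these gels to quantify, whereas human SOD1-tdTomato separates adequately. Similar overlap here would add nonfluorescent host activity to the canine bands and could conceal a deficit.

**Acceptance test.** The tag preference is qualitative and may not carry over to dog SOD1. Native migration reflects charge and shape as well as mass, and E40K changes charge, so each fusion will be located individually by fluorescence. Those positions must be free of clearing in both untransfected lysate and an inactive-fusion control. We will vary gel strength or run duration as needed before quantifying.

**Calculation.** A dilution series will establish a load at which both signals are linear. For a consistent set of monomer, dimer, and oligomer bands, we will compute R = background-subtracted clearing / fluorescence. The outcome is R(E40K) / R(normal) within each gel, with dimer fraction listed separately. It represents activity per soluble fusion and depends on copper loading.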